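Prussian Blue nanoparticles lose some absorbance within seconds of passing from water into neutral buffer. The drop is a reversible response to pH, but an analyst using the water reading as the reference counts it as decomposition.

The enzyme Sirt4 releases nicotinamide from its cofactor while stripping chemical groups from peptides. One peptide also provokes release without being stripped, so counting nicotinamide exaggerates the product. In each case, two processes move a signal credited to one.

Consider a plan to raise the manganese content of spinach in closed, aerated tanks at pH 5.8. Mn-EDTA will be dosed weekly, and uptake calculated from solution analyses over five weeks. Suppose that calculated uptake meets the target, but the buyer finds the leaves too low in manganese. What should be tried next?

Here too, a change is assigned to one process although others could contribute. Depletion corresponds to the fading or the nicotinamide, and uptake to real decomposition or product. The target may never have been met.

In lettuce, none to over half of depleted manganese goes unrecovered, with large gaps possible despite chelation and controlled pH. The cause is unconfirmed, and spinach needs its own check. Rather than assuming storage in roots, analyse roots, young leaves and mature leaves separately. Sum dry mass times concentration to obtain uptake, and compare it with depletion. Until then, treat depletion as a ceiling and subtract no standard percentage.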